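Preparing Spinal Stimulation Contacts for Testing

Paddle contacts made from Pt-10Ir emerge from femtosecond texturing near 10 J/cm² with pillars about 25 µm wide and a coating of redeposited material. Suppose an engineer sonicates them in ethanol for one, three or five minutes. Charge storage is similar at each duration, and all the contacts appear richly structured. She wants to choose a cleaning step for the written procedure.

A plateau cannot establish that cleaning is harmless, because the damage may precede the first measurement. Within one minute, sonication can detach 5–10 µm portions of texture, depressing both charge storage and capacitance without obvious scarring.

Specify a CO₂-snow jet instead. It leaves a similarly stable surface and usually sacrifices less performance, although fragments up to 2–4 µm still come away. Using fresh contacts, adjust nozzle distance and spray time until the nanoparticles just clear. Since the fragment sizes are only indicative, verify them by matching the same SEM fields before and after treatment.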